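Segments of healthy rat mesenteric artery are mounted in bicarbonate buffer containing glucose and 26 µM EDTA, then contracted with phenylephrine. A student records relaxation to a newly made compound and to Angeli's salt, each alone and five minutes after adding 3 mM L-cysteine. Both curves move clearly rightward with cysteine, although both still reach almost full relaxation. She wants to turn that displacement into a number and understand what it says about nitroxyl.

Suppose that a donor at concentration C delivers an amount of nitroxyl (HNO) proportional to C, and that a fraction f escapes cysteine. Producing the original relaxation now takes a concentration C/f. The EC50 therefore rises by a factor of 1/f. Because pEC50 is the negative logarithm of EC50, it follows that:

ΔpEC50 = control pEC50 − cysteine pEC50 = log10(1/f).

The fold shift is thus 10^ΔpEC50. Enough donor can overcome the loss, which explains a preserved maximum. If delivery is limited, the maximum may fall instead, and that also counts as inhibition.

This reasoning assumes that cysteine intercepts the relaxing species. In chelator-free buffer that can fail even for Angeli's salt, possibly because copper converts HNO to nitric oxide, although this remains unproven. Here the bath contains EDTA and the reference curve moved, so the usual calculation applies directly.

She should report ΔpEC50 and the change in maximum for both agents, with confidence intervals. Her data support HNO involvement but cannot prove it, since cysteine can inhibit sulfide donors too.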